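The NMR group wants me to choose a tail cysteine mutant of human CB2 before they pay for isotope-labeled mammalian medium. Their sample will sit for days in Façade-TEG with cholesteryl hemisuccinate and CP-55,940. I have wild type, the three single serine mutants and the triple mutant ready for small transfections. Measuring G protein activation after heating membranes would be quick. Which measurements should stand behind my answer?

I should rank these constructs purified in the NMR detergent, and drop none on its membrane behavior. Membranes make C313S, the palmitoylation-site mutant, look safe, although it loses a great deal of stability in this mixture. They also penalize C320S by roughly 8 °C in apparent melting temperature, although purified C320S is only a little behind wild type. The third single mutant and the triple behave consistently across formats, but that gives me no license to trust the rest.

Five small purifications from one cell batch should do it. I'll keep each preparation in 10 μM CP-55,940, save an unheated portion, and put the rest at 42 °C. At intervals I'll pull aliquots onto ice, then measure G protein activation. For each construct I'll plot heated activity over unheated activity against time, with replicates to show the scatter.

Missing palmitate is the likely trouble with C313S, but I don't have to prove that to choose. The expensive medium goes to the mutant whose purified activity decays most slowly.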